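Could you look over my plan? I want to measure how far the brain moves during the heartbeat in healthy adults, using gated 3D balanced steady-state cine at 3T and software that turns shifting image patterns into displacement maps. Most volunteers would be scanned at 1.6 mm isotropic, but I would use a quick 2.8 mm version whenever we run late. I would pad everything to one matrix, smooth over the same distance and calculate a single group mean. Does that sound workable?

Scan everyone at 1.6 mm isotropic, with the same processing settings throughout. Your quick version would not give a conservative reading. In human brain cine, the phase-based optical flow method 3D q-aMRI returns larger displacements once voxels are coarser than about 1.8 mm, and it does so even with the padding and smoothing you propose. Each late-running session would tend to push your mean upward. Fix the resolution in your protocol now, keep any coarse scans out of that mean, and rebook volunteers when there is too little time.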